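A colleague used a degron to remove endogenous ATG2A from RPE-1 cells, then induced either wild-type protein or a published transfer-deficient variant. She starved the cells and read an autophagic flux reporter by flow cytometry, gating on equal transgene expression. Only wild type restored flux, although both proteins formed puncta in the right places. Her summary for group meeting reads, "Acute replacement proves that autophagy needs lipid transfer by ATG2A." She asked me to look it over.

The degron limits long-term adaptation, but it cannot tell you which activity the variant has lost. ATG2A also tethers membranes, and several transfer-deficient mutants reportedly tether poorly. That evidence is one brief, unquantified in vitro observation, so your variant needs its own check. Your gates and images cannot provide it, since an abundant protein can sit on one membrane and never catch the second. A low bulk transfer rate is also ambiguous, because poor tethering slows transfer.

Look for tethering measurements on this exact variant under relevant conditions. Failing that, purify both proteins and compare how much fluorescent liposome each recruits to membranes on beads. Use a concentration series extending below saturation, and include beads without protein. Then measure transfer using the same lipids, vesicle sizes and partners.

Normal recruitment with lost transfer would support your interpretation. For group meeting, I would say, "These residues are needed for a function beyond targeting. The result fits a requirement for lipid transfer, but a tethering defect has not been excluded."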